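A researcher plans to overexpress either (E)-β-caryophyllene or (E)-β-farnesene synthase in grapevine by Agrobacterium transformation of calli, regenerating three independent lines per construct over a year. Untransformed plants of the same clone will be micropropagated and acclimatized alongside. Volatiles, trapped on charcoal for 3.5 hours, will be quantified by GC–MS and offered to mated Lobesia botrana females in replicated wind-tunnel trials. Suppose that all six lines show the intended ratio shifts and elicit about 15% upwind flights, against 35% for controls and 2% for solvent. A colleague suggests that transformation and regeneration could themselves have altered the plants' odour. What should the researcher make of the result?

I need to ask what separates these plants from the controls besides the synthases. Both share a clone, micropropagation and acclimatization, but only the transformants went through callus, Agrobacterium and selection, so the colleague has identified a real difference.

Could it more than halve attraction? Insertion effects and somaclonal changes vary among independent lines, so I would not expect them to bring all six to about 15%. A systematic effect of regeneration would have to persist through propagation and acclimatization and substantially alter compounds the moths use. That is possible, but much less likely than an effect of the measured changes in two terpenes that this moth responds to. The GC–MS profiles also allow a direct check for a shared change in other volatiles.

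I also wonder whether the synthases divert enough precursor to alter other terpenes. That would show in the same profiles, and would still be a consequence of the engineering.

I would conclude that shifting caryophyllene and farnesene emission in either direction most likely reduced attraction, while leaving it well above solvent. The researcher should confirm that the remaining volatiles are broadly unchanged. Spiking control extract to the transgenic ratios would strengthen the case, but the missing regenerated control does not overturn this reading.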